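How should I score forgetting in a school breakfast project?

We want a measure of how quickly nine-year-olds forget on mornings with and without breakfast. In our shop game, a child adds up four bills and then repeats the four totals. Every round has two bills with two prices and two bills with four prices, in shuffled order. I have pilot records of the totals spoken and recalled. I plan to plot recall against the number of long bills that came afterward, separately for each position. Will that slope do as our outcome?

Best answer: The detail that matters is that every round contains exactly two long bills. A total followed by both of them must have come from a short bill, so your longest waits go to your easiest totals.

Children recall answers to multi-step sums worse than answers to short sums, even though the wait starts only once the answer is computed. Shuffling does not fix this, nor does plotting by position. In your second position, a total followed by no long bills always comes from a long bill, while one followed by two always comes from a short bill.

You will underestimate forgetting by roughly the long-bill cost times the difference between delay conditions in their share of long-bill totals. In that comparison you lose the entire cost, which could flatten or reverse the slope.

1. Choose each bill's length independently, letting the number of long bills vary between rounds. Otherwise earlier, own and later lengths cannot all be separated.
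2. Counterbalance orders and breakfast conditions across sessions, since children improve considerably on retesting.
3. Mark recall against the total the child said, even if it was miscalculated.
4. Tabulate accuracy by position, own length and number of later long bills. Compare delays only where position and own length both match, and drop the other contrasts.
5. Fit logit(probability correct) = child intercept + categorical position + session + b × own bill is long + d × later long bills. Your forgetting measure is d, and b is the own-bill cost.
6. Refit without b. If d shrinks toward zero or turns positive, that suggests masking.
7. Inspect d by position and session before pooling.

Running subtotals may compete with the final total, but that explanation is untested. You can check whether errors match subtotals more often than equally close numbers. Finally, d includes interference as well as elapsed time, so avoid calling it pure decay.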